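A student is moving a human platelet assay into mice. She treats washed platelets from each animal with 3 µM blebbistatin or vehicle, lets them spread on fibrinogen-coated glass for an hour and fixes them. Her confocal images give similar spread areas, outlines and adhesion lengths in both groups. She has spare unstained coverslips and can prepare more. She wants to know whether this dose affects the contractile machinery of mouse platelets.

**Question 1. Do the similar shapes show that the drug did nothing?**

No. Platelets apparently need little myosin activity to build a normal-looking cytoskeleton. Human platelets can lose about half their traction force while keeping their shape, and adhesion length barely changes even at super-resolution. Mild inhibition instead loosens the molecular packing inside adhesions and actin bundles.

**Question 2. What should she measure?**

She should image phalloidin by STED with pixels of about 20 nm, draw profiles perpendicular to bundles, and divide background-subtracted integrated intensity by width, always using full width at half maximum. She should co-stain myosin IIA, segment its clusters with one threshold and take the median cluster intensity per cell. Both values should fall if packing loosens.

On separate coverslips, she should image vinculin by STORM with Alexa Fluor 647. Localisations inside adhesions are clustered with DBSCAN, starting at a 17 nm radius and 15 minimum points. She should report clusters per adhesion area, cluster area, localisations per cluster and density, which is localisations divided by cluster area. Looser packing gives larger, sparser clusters.

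Adhesion length, actin alignment and spread area serve as controls. Irregular outlines, lost alignment and extra actin nodules would suggest stronger inhibition.

**Question 3. What would make the comparison trustworthy?**

Signals depend on labelling and acquisition, so each animal's conditions must be stained and imaged together, with identical settings and blinking correction. She should check the DBSCAN parameters against localisation precision and background in controls, fix them, and confirm that nearby values agree. She should select regions blind in roughly 20 to 50 cells per condition, average within cells and compare paired animal summaries.

The evidence is limited and may not transfer to mice, so she needs a pilot to estimate effect size and variability. Localisations are not molecule counts, and packing reflects force only indirectly, so she should confirm any weakening on micropost arrays.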